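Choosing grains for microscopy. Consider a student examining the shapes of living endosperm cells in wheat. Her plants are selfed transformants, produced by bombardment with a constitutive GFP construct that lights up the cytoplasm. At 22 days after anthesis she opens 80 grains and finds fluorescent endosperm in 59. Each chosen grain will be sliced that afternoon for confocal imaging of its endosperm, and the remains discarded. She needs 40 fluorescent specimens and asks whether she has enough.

She has enough and can choose directly from the 59. Endosperm scores mislead when they are used to predict expression in seedlings, because a bombarded wheat embryo may stay dark inside a fluorescent grain, even in a family segregating 3:1. That use calls for comparing the two tissues in every event. Here, however, the tissue she scored is the very tissue she will image, and no seedling is wanted. She should section 40 of the positive grains and keep the other 19 as spares, with no germination test or correction to her count.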